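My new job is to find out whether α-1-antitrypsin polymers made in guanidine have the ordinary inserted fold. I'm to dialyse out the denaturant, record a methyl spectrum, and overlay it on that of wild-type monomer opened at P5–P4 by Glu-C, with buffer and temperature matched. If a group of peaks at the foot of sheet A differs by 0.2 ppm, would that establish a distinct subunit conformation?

My definition of "ordinary" would rest on a molecule with a processing history of its own. When a benchmark and a sample differ in two respects, an effect of the incidental one is easily credited to the interesting one.

Guanidine treatment is the interesting one here. The incidental one is that Glu-C leaves the inserted strand four residues short, which moves methyl peaks in just that region by up to about 0.3 ppm. Denaturant-induced polymers may really be different, but I could get this result from normally inserted subunits and announce a conformation that doesn't exist.

The proper benchmark is antitrypsin cut at P1–P1′ with chymotrypsin. I'll use about two moles of enzyme per three of antitrypsin, overnight at 37 °C, then quench and isolate the free cleaved protein by anion exchange. Losing much of it as covalent complex is acceptable, since I need only one two-dimensional spectrum. I'll then compare the polymer with both monomers. Differences confined to the Glu-C comparison reflect strand length, and I'll pursue only those that survive against the chymotrypsin product.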